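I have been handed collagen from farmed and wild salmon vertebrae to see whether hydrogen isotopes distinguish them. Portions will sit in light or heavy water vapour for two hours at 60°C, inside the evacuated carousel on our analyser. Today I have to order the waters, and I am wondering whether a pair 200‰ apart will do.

I should budget for only about 6% of the hydrogen exchanging, roughly 5–10%. That pair would separate my aliquots by just 12‰, against precision near 2.5‰. I'll order waters 1050‰ apart and expect 60–65‰.

The 17–25% I remember comes mostly from offline work, possibly inflated by re-adsorbed moisture. Even half of it would promise too much signal.

Laboratories disagree, though, so I'll check every fish using f = aliquot difference / (α × water difference), noting my fractionation factor α. If standards behave, I'll accept 0.06 without extending the exposure.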